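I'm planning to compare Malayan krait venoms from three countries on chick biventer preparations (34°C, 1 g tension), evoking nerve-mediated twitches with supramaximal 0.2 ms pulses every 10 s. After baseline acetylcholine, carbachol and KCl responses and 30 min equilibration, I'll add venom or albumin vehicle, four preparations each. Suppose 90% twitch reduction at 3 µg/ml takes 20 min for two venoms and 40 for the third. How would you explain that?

My first reading is that the third venom is less neurotoxic per microgram in this preparation. Time to 90% block at a fixed concentration is a standard measure of potency, and krait venoms vary geographically. It probably contains a smaller share of fast-acting postsynaptic neurotoxins, or versions that bind chick nicotinic receptors more slowly. It might rely more on presynaptic β-bungarotoxins, which act after a lag.

I do wonder whether supramaximal pulses could excite some muscle fibres directly, leaving a twitch that venom can't block at the junction and making one venom look slow. But 0.2 ms pulses strongly favour the nerve, and direct muscle stimulation generally needs longer pulses or considerably higher voltage. The settings are also the same for all three venoms, so there's no reason for it to affect one set of four preparations in particular. Most tellingly, every venom reaches 90% reduction, so any direct component can be only a small fraction of the starting twitch. That isn't a credible explanation for a consistent 20-minute delay.

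To see what sort of block you have, repeat the agonists at the end and compare them with baseline. Loss of acetylcholine and carbachol responses with a preserved KCl response means postsynaptic block with the muscle still able to contract. If twitches disappear while all three responses remain, the action is presynaptic. I'd expect postsynaptic block from all three venoms at this concentration, which would conceal any presynaptic action occurring alongside it.

So, with the vehicle preparations holding steady and the replicates agreeing, I'd take the difference as real. Two venoms have similar neurotoxic potency, and the third takes twice as long to block transmission, most likely because its neurotoxins differ in abundance or type.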